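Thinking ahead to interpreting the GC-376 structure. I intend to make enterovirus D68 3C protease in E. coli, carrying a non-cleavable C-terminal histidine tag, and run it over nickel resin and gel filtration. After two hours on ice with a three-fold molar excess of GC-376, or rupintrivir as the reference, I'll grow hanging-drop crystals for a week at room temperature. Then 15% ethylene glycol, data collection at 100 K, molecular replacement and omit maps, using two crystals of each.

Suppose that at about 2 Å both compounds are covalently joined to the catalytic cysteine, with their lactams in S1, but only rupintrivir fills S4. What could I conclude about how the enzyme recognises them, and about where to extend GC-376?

I could conclude that the enzyme anchors both inhibitors in the same way, through the catalytic cysteine and a glutamine-mimicking lactam in S1, and that GC-376 should be extended from its benzyl carbamate end towards S4.

At about 2 Å, omit maps from two crystals each should establish the covalent links and pocket occupancy. The difference also fits the chemistry. GC-376 is a capped dipeptide, whereas rupintrivir has a P3 valine-like unit that carries its methylisoxazole into S4.

The histidine tag would matter only if it, or a packing contact, blocked or reshaped the cleft. However, the C-terminus lies away from the active site, both complexes form in solution before crystallisation, and rupintrivir fills S4 in the same tagged construct. The empty pocket is therefore best explained by GC-376's shorter reach.

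I would keep the warhead and lactam, overlay the structures, and replace the benzyl carbamate with a P3 residue bearing a small P4 cap such as methylisoxazole. Inhibition assays on those analogues would then show how much potency filling S4 adds.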